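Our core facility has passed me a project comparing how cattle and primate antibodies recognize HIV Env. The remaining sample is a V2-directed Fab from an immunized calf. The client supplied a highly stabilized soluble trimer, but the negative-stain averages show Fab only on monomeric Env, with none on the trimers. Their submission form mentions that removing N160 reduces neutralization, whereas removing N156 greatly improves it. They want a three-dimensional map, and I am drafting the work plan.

I need to replace the antigen with an N156Q version, with its other stabilization preserved. The form tells me why: N156 helps secure the apex, and this antibody works better without it. N160 evidently helps the antibody, so that stays.

The client may worry that a looser apex will worsen breakage. However, Fab on monomers doesn't establish that the Fab broke anything. Its site may be accessible both on free protomers and on occluded-open trimers, whose subunits have rotated outward but remain joined. Their closed antigen could be giving a false negative, and the mutant may show whole complexes clearly.

I'll write in two checkpoints, because poor PGT145 recognition and extra non-native particles occur with some N156 mutants. The first is a binding assay before any PGT145 purification, with 2G12 affinity as a fallback if this Env binds it, and size exclusion afterward. The second is EM of the purified mutant to confirm intact trimers before it meets Fab.

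I'll explain that I am extrapolating from a little low-resolution macaque work. A parallel grid of parent plus Fab will test the glycan's contribution, and if both fail, I'll propose a different Env background.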